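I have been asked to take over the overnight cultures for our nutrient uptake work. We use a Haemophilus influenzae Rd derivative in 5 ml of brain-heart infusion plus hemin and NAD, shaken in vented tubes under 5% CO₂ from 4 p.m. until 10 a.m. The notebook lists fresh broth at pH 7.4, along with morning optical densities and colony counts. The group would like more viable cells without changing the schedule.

What catches my eye is that the pH was recorded only before growth, although we harvest 18 hours later. By then these cells have been sitting in their own acid for hours. They tolerate a far more alkaline beginning than our recipe assumes, and starting at 9.0 should roughly quadruple the live count.

I'll dissolve 3.7 g of powder in 90 ml of water, autoclave it and let it cool. Then I'll titrate to 9.0 with 1 M NaOH, make up to 100 ml and filter at 0.22 µm. NAD keeps poorly in alkali, so I'll add it at 2 µg/ml, with hemin at 10 µg/ml, immediately before use. We add no ornithine, which would rule this out.

The expected gain has a slim evidence base, so I'll run equally inoculated tubes at 7.5 and 8.5 alongside on three nights. Each morning at ten I'll measure pH and plate, then choose by colonies × dilution factor ÷ ml plated. Optical density would hide any deaths. Before switching, I must also confirm that uptake itself is unaffected.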